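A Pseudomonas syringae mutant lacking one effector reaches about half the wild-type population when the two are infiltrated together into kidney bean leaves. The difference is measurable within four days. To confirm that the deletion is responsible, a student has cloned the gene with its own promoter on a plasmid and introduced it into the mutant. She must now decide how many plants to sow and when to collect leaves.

The usual choice is to harvest when the defect first shows, but plasmid rescue can lag far behind, even with the native promoter. It may be undetectable during rapid growth yet look complete late in the population plateau. Compete the mutant and complemented strain separately against wild type, sampling both around days 4, 7 and 14. Designate the last harvest as decisive beforehand. Rescue requires the complemented strain to outperform a mutant that is still attenuated that day. Evidence for this timing is limited, so adjust it to your wild-type growth curve.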